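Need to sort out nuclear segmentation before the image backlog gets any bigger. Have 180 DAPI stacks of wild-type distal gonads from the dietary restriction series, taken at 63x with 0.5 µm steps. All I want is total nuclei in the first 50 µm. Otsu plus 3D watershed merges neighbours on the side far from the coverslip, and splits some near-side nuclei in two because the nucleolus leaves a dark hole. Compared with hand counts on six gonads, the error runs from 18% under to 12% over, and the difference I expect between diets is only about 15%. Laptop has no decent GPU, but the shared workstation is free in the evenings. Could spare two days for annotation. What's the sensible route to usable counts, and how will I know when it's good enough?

I'd fine-tune Cellpose on your images and batch it on the workstation, assuming that has a GPU. A trained model handles nucleolar holes and dim neighbours much better than a global threshold.

- Crop slightly beyond 50 µm, normalise intensity with depth, and set the true voxel anisotropy and nuclear diameter.
- Spend day one correcting pretrained predictions on 30 to 50 cropped slices spanning diets and depths, including the nucleolus in each mask.
- Compare 3D mode with stitched 2D masks on a few training stacks, discard tiny fragments, and count centroids within 50 µm along the gonad axis.
- Spend day two marking nuclei blind in about 12 unseen gonads, balanced across diets, and recount a few to measure your own repeatability.

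I'd accept errors mostly within 5% per gonad, with mean bias differing by under 2 to 3 percentage points between diets. That comparison matters most, because diet may alter nuclear size and packing. Inspect overlays too, since splits and merges can cancel. Then freeze the settings and run everything.

If merges in z persist, try StarDist 3D, which suits round nuclei but needs fully labelled 3D crops. If the far side is unresolvable even by eye, or validation fails, hand count a random, blinded subset, starting around 15 to 20 gonads per diet and adjusting for your observed variance.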